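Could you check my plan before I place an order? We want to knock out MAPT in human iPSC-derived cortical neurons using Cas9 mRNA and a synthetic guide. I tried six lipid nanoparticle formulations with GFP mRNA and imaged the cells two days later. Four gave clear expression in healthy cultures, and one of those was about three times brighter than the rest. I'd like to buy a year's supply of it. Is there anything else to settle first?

Ordering now could leave you with a year's supply of a weaker editor. GFP shows delivery of one short transcript, while editing needs a long transcript and a small guide working in the same cell. A particle several times brighter can edit less than half as well. Evidence on how often this happens is thin, so test yours.

1. Buy small amounts of all four tolerated formulations, including the dim ones.
2. Load each with Cas9 mRNA and the same chemically modified MAPT guide at 1:1 by mass. Start at 125 ng total RNA per 20,000 cells in 100 µL. Add a lower dose, since saturation can hide differences, and use at least three wells per condition.
3. Measure viability and sequence the target at about two weeks, because neuronal indels accumulate slowly.
4. Divide each candidate's mean indel fraction by that of your current favorite at the same dose and time.

Place the large order once the best editor holds up with fresh particles and a new differentiation. If its lead is within batch variation, let toxicity and price decide.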